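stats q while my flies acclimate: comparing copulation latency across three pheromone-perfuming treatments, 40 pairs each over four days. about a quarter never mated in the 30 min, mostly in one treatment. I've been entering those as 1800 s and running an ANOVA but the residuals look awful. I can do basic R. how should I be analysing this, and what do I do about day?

Use survival analysis, with the non-maters censored at 1800 s. You only know that their latency exceeded 30 minutes, so entering 1800 as a real value understates it and wrecks the residuals. Dropping them would bias things too.

Keep one row per pair, leave those times at 1800, and add a column called mated, with 1 for yes and 0 for no. Make treatment and day factors, with your control as the first treatment level, then run:

```r
library(survival)
km <- survfit(Surv(latency, mated) ~ treatment, data = d)
plot(km, fun = "event", col = 1:3)
km

fit <- coxph(Surv(latency, mated) ~ treatment + strata(day), data = d)
summary(fit)
cox.zph(fit)
```

The plot shows the proportion mated over time, and the Cox model's likelihood ratio test gives the overall treatment effect. A hazard ratio of 0.5 means that pairs yet to mate do so at half the control rate. For all three pairwise comparisons, install emmeans and use `pairs(emmeans::emmeans(fit, "treatment"), type = "response")`.

Stratifying by day gives each day its own baseline, and four days is too few to estimate a random effect well. It does need treatments to have been run alongside each other, so check `table(d$day, d$treatment)`. If a treatment was only run on its own days, no model can separate the two. If you're still collecting, run all three today with chamber positions randomised.

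If cox.zph gives a small p value or the curves clearly cross, one hazard ratio is a poor summary. In that case, compare restricted mean latency up to 1800 s with the survRM2 package. If you mainly care whether they mate at all, use `glm(mated ~ treatment + day, family = binomial, data = d)`.

Report the curves, numbers mated, medians and hazard ratios with confidence intervals. An NA median just means that fewer than half of that group mated, so give it as over 30 minutes.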